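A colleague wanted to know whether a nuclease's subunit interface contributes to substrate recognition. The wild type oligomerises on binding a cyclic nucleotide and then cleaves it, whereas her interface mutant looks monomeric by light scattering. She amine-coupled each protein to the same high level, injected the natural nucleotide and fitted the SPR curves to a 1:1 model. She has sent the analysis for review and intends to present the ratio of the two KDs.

The ratio cannot yet be read as a change in recognition. Matching the loadings does not match the turnover. Densely coupled wild type can assemble, cut the nucleotide and shed the products, which the software treats as dissociation. Its KD may come out tens of times too high, despite the expectation that stacking holds ligand more firmly. A mutant that merely cuts less would then seem to bind better. This mutant may also cleave through transient contacts that light scattering misses.

She should compare the proteins using a non-cleavable analogue whose stability she has checked by HPLC. To establish intrinsic affinities, she should couple each protein at roughly six twofold dilutions starting from 1 µM, run both nucleotides throughout, and plot KD against coupled RU. The natural nucleotide's value should settle at low density near a constant analogue value. That plateau is the KD to publish, while a value still falling is only an upper bound.

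How widely the effect's size carries between proteins is unknown, and her own plots will show whether it matters here.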